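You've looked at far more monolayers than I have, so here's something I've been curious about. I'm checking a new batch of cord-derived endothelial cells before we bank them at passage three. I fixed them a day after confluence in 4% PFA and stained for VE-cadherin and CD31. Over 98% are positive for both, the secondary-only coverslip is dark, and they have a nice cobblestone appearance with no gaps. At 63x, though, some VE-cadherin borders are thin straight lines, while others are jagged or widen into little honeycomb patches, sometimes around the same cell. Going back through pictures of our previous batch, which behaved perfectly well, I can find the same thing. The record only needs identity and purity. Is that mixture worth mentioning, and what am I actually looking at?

That mixture is normal, and you're seeing junctions in different states of remodelling. The thin straight lines are stable adherens junctions, supported by actin running parallel to the border. The jagged stretches are usually called focal adherens junctions, where actin bundles pull across the contact. The honeycomb patches are reticular junctions, which form where the thin edges of neighbouring cells overlap and are thought to be under little tension.

Each contact behaves locally, so one cell can show all three, especially just a day after confluence. If you have both stains on one coverslip, overlay them at a honeycomb patch, as CD31 often fills the spaces in the VE-cadherin mesh.

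It needn't go in an identity and purity record. I'd write "Confluent cobblestone monolayer at passage three, over 98% positive for CD31 and VE-cadherin, secondary-only control negative," save a representative 63x image for the next person who wonders, and go ahead with banking.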